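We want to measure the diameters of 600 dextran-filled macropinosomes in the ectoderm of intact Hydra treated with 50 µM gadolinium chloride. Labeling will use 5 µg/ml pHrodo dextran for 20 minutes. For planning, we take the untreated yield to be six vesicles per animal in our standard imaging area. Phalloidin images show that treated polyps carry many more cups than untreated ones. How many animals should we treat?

Let cups form at rate r per imaged area, last a mean time τ and close successfully with probability p. At steady state, a snapshot contains C = rτ cups. A pulse of length T produces roughly V = rpT filled vesicles. Eliminating r gives V = CpT/τ.

A k-fold rise in C therefore predicts a k-fold rise in V only if p/τ is unchanged. Stalling increases τ and failed closure lowers p, and phalloidin measures neither.

With this treatment, cups increase markedly while visible filled vesicles show no detectable gain. The cause is unresolved, and weak acidification could also conceal pHrodo. We therefore use the control value of V, which gives N = 600/6 = 100 treated animals. Dividing N by k would yield only about 600/k vesicles.

The evidence is limited and permits a modest change. To test for one, pulse both groups in parallel, wash, relax in 2% urethane and image immediately, since urethane is cytotoxic. Use at least three independent preparations of about ten animals per condition, nesting animals within preparations, and lower N only if V rises.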